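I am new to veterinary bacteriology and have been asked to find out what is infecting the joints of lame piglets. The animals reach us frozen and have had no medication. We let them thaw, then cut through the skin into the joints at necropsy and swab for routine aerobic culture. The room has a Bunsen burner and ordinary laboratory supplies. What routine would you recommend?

Above all, disinfect with 70% alcohol and then flame. Seared skin looks sterile, yet on a thawed carcass heat alone can leave most cultures mixed, obscuring the real pathogen.

Defrost under refrigeration and take joint samples before opening any cavity. Swab a normal-looking joint from the opposite limb first, if available, then the two most affected. At each, remove dirt, apply alcohol and allow it to evaporate. With the container and wipes at a safe distance, flame for 2–4 seconds. Use a fresh sterile blade, keep the swab off the incision margins, and rub the joint lining. Submit it in Amies medium the same day, and expose the joint to document lesions.

Even then, expect something like one culture in three to be mixed. This is why you need controls: a species that is equally common in them is weak evidence of disease. Trust moderate or profuse pure growth of a known pathogen with matching lesions. The preparation has had little validation, so monitor your own proportion of mixed cultures from the outset.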